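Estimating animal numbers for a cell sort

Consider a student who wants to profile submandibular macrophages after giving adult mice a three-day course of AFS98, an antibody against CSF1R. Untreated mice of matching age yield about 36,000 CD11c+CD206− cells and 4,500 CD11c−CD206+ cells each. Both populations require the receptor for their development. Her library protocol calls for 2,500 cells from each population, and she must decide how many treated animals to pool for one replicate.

The obvious approach is to scale both yields by the overall fall in macrophages. However, that figure mainly describes the abundant population, and a shared developmental requirement does not imply equal sensitivity to brief blockade.

AFS98 markedly depletes the CD11c+ cells. The CD206+ response differs between laboratories, from relative sparing at intravenous totals of 0.75–1.4 mg to marked loss at 3 mg intraperitoneally. Dose, route, sex, timing and gating all vary, and none has been tested as the cause. The student must therefore check her own regimen.

She first budgets for heavy loss of both populations, choosing a retained fraction between 0.05 and 0.2 purely as a planning assumption. Multiplying her baselines by 0.05 gives 1,800 CD11c+ and 225 CD206+ cells per mouse.

Next, she calculates mice per replicate for each population as required cells × safety factor ÷ treated yield, rounding up. A safety factor of 1.5 sets a target of 3,750 cells, requiring three mice for CD11c+ cells and seventeen for CD206+ cells. The larger number is her provisional budget.

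The decisive step is a pilot with a few treated and isotype mice on the actual regimen. Each retained fraction is the treated count per gland divided by the control count. Percentages will not serve, because a spared population gains share without expanding. She also stains sections for IBA1 with CD163 to distinguish depletion from poor extraction.

Finally, she recalculates. If CD206+ retention were 0.8, those cells would yield 3,600 per mouse and require only two animals. With CD11c+ retention still at 0.05, the formerly abundant population would set the pool at three. If both fell as budgeted, she would need all seventeen.

She can claim selective depletion only when counts and imaging agree, and only for that tissue, age and schedule. Even spared cells may have altered gene expression.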